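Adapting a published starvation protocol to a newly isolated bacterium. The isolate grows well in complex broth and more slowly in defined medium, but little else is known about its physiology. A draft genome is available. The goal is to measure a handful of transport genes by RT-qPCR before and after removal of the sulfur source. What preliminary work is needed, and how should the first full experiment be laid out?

First establish that the isolate grows reproducibly in defined medium and stops specifically for lack of sulfur. Take the published timings only as a guide, and scale them to its doubling time. Passage it twice in defined medium, record growth curves, and relate optical density to viable counts. For the sulfur-free version, replace sulfate salts with chlorides, including the trace metals, and check for cysteine, methionine and sulfonate buffers such as MOPS or HEPES. Thiamine and biotin also contain sulfur, so keep them minimal if required.

Next, run a pilot with and without sulfur. Expect some residual growth from reserves, then a plateau that adding sulfate back relieves. If growth continues, look for carryover or contaminating sulfur. Test RNA extraction on starved cells too, since they may need bead beating.

Search the genome for sulfate and sulfonate transporters, such as cysPUWA, sulP and ssuABC, and choose a likely responder such as ssuD or sbp as a positive control. Design primers for products of 80 to 150 bases, check them against the assembly for paralogues, and confirm 90 to 110% efficiency on genomic DNA. Screen about five reference candidates on the pilot RNA and keep the steadiest two or three.

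For the full experiment, grow four independent cultures to early exponential phase, around OD600 0.3, and take a baseline sample. Collect the cells, wash twice in warm sulfur-free medium, and split each culture into flasks with and without sulfur, so both get identical handling. Filtration is quickest, but a brief spin is better if filters clog. Sample both at roughly 0.25, 0.5, 1 and 2 doubling times, diluting the controls if needed to keep them exponential. Then restore sulfur to the starved flasks and sample 30 to 60 minutes later to confirm reversal.

Harvest directly into RNA stabiliser, treat with DNase and include no-RT controls. Compare each starved sample with its time-matched control, doing statistics on the delta Ct values.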